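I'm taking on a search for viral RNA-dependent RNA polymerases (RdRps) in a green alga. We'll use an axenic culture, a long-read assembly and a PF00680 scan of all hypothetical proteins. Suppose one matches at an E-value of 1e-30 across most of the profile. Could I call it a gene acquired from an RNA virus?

That would turn evidence against chance resemblance into evidence of identity. A model built from two kinds of sequence can give either kind a convincing score, whichever one it was named after.

PF00680's source alignment, like PF05919's, has included reverse transcriptase (RT) relatives. An algal group II intron protein might therefore match well, and I would be claiming a gene transfer from a virus that never took place.

So even this hit would be only a candidate. I need a tree of the source alignment, with RdRp and RT branches identified from known members. If it contains both, I'll make two profiles and pursue the protein only if its RdRp bit score wins by more than a near tie, judged from withheld known examples. I'll also require no strong RT BLAST match, a PalmScan RdRp core, and a BLASTP bit score above 50 against a known RdRp. Then I'll check host flanks to establish integration.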